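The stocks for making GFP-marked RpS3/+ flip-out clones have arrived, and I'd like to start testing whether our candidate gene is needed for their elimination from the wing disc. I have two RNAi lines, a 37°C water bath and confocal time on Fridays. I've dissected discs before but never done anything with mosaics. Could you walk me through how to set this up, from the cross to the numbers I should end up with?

Start with a heat-shock pilot, then compare each RNAi with a control hairpin, such as luciferase, at the same landing site. I'm assuming your stock has hs-FLP, UAS-GFP and an RpS3 mutation covered by an act>RpS3>Gal4 cassette, so flipping makes a cell Minute and switches on GFP and RNAi together. Check this and the balancers first.

Cross about 20 tester virgins to 10 RNAi or control males at 25°C. After two days, collect four to six hour lays on yeasted food, aiming for about 50 larvae per vial. Heat-shock 48 hours later, with the water above the food and the plug pushed down. Try 10, 15 and 25 minutes at 37°C, and choose the time giving several separate clones per pouch. Keep an unshocked vial to check for leaky flipping. Include controls in every heat shock, since coverage varies between batches.

Dissect 72 hours after the shock, so a Saturday lay and Monday shock give you Thursday dissections for Friday imaging. Take larvae of one sex throughout, rejecting Tubby ones if you have TM6B. Minute clones tend to cover much less of the pouch in males, so an uneven mix can mimic or hide a rescue. You can spot males by their gonads, large clear ovals in the posterior fat body. Fix for 20 minutes in 4% formaldehyde, stain with anti-Dcp-1 (about 1:200) overnight, then add secondary and DAPI. Mount with a spacer and take 1 µm steps through the whole pouch, including the basal side, where dying cells collect.

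Scoring blind, measure the percentage of pouch area that is GFP-positive, and the Dcp-1-positive fraction of clone area within two cells of the border versus the centre. Aim for 15 to 20 discs per genotype, one per larva, in each of three independent experiments. Plot each disc and compare genotypes with experiment as a blocking factor.

If the gene is needed for elimination, both hairpins should reduce border death, usually with increased coverage, although death can fall without the clones expanding. More coverage with unchanged border death suggests a growth effect. Run them in wild-type flip-out clones too, which confirms that your Minute clones are losing and reveals any general growth effect. A 24-hour sample checks that induction was equal. If the lines disagree or neither works, check knockdown before drawing conclusions.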